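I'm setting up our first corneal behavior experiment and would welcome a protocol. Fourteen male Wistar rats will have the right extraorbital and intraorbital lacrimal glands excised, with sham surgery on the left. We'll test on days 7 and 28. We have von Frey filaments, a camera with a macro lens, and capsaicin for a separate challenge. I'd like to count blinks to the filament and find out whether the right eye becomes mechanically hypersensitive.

Build your score sheet around when each blink occurs. On day 7, expect the right eye to blink less than the left while you press, but often to blink just after you let go. The left will rarely blink on release. A simple blink count would call the right eye hypersensitive and miss its lowered response to pressure. By day 28, the dry eye exceeds sham with or without release blinks.

Before testing, decide how long to hold the filament and how long to watch after lifting it, then keep those timings throughout. I'd try settling them from practice videos framed to include the tip and both lids.

On each test day, restrain the rat and press the center of each cornea ten times with the 0.008 g filament. The left eye should blink during about half of the presses. Also film unstimulated periods as long as your release window. Dry eyes blink more on their own, so you need that background to compare with the release blinks.

Give each press two columns, one for a blink during pressure and one for a blink immediately afterward. For each eye and day, work out the percentage of presses positive in the first column, in the second, and in either. That last figure is your pooled score, and a press positive in both columns enters it once.

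Keep capsaicin out of the mechanical argument, along with spontaneous blink rate. Both are increased at one week despite the drop in pressure blinks. That drop coincides with epithelial nerve loss, but it could reflect either dulled sensation or a response postponed until release. Nobody knows what causes release blinks, so avoid calling them pain or artifact, and don't present either score as the true sensitivity.

Finally, compare right with left on the pressure and pooled scores for each day. If they point the same way, name your rule and draw the conclusion. If they don't, put both in the paper, and don't claim hypersensitivity for that day from the pooled score alone.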